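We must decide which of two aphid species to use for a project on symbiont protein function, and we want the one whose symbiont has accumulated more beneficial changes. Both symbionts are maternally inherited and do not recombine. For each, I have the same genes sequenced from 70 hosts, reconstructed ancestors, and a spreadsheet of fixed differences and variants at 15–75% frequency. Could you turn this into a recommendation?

Recover the variants above 75% before ranking anything. In linked genomes they reveal harmful mutations that sweeps drag to fixation, so without them your winner may simply carry more damage.

For each symbiont, calculate R = non-synonymous variants/(synonymous variants + 1). Adaptive changes equal non-synonymous fixations minus R times synonymous fixations. Where sweeps occur and R below 15% clearly exceeds R at 15–75%, use all unfixed variants from 15% up. Retain 15–75% where competition among beneficial mutations dominates. Postpone choosing if background selection dominates, since either window can then badly underestimate.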